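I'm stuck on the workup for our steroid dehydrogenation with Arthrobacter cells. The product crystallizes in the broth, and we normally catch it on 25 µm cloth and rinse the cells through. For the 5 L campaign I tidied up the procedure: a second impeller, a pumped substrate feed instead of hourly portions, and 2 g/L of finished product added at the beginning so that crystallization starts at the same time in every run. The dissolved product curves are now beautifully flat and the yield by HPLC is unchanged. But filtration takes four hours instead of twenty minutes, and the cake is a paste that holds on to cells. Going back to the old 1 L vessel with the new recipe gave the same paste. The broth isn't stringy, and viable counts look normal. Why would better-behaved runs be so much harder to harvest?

The seed is the likeliest cause. At 2 g/L, finished powder probably supplies so many crystals that each grows very little. Their large surface area flattens the dissolved curve, and the fines trap cells. The 1 L result largely clears the impeller, leaving the pumped feed as second suspect, since it may precipitate fine substrate.

1. Compare old and new solids under the microscope, and assay the paste for substrate.
2. Run a pumped-feed batch with no seed, letting dissolved product overshoot and crystallize by itself. Filter it fresh.
3. If it still filters slowly, return to hourly portions.
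4. If you really need a fixed onset, try 20 mg/L of seed, added as a slurry just after saturation. Fewer seeds should give larger crystals, but keep them only if filtration time and recovery match the unseeded run.

To save the existing paste, extract it with your recrystallization solvent, spin out the cells, and recrystallize.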